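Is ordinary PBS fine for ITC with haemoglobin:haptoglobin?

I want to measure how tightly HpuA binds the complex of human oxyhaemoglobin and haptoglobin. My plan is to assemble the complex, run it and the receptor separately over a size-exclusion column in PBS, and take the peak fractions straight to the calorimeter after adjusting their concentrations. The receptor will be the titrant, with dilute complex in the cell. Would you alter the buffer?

Ordinary PBS is what I would use. The preparation that causes trouble with haemoglobin and HpuA is overnight dialysis of both concentrated proteins without a reducing agent, after which a real interaction can be undetectable. Your samples go directly from the column to the instrument, so that long wait never happens.

Binding to the freshly gel-filtered complex is measurable without reductant. Adding β-mercaptoethanol could actually do harm, because haptoglobin's chains are held together by disulphide bonds that it might break.

Use one bottle of PBS for both column runs and all dilutions, so that the solutions match. A reasonable starting point is 600–800 μM receptor in the syringe and complex equivalent to 20–40 μM haemoglobin in the cell, at 25 °C. Check that the receptor stays in solution as you concentrate it, since its solubility can limit how much of the curve you cover. Then make the same injections into buffer alone and subtract those heats before fitting.

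Leave the buffer as it is and run the titration as soon as your fractions are ready.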